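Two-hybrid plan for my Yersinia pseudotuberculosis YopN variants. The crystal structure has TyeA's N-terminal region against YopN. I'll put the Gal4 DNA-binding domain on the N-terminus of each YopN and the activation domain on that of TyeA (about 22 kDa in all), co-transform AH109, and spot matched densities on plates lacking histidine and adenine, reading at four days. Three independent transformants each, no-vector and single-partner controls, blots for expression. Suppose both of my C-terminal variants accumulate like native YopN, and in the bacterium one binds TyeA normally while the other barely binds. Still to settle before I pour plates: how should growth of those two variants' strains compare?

AH109 grows without histidine and adenine when binding brings the two Gal4 domains together, so with equal protein levels, growth roughly tracks binding. Could the activation domain cover TyeA's N-terminal contact surface? It would need to pack against that surface, or binding would need a free amino terminus. Neither is likely, since the domain is largely flexible and extends from the end of the chain on a linker. Every strain also shares this TyeA fusion, and native YopN will show that it works.

At four days, the normal binder should grow about as well as native YopN, while the weak binder should give little or no growth, close to the controls. I'll pour the plates as planned.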